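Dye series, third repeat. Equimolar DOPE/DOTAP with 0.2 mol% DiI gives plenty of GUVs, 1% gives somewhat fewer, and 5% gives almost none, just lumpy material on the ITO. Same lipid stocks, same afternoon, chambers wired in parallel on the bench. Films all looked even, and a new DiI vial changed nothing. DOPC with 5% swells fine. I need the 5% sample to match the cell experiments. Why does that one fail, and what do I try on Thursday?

My best bet is that 5% DiI tips this mixture out of the flat bilayer phase at room temperature. DOPE already favors inverted structures, and this much dye promotes connections between bilayers, which would give lumps instead of swelling sheets. Your dose response and DOPC result both fit that. Cooling keeps the mixture lamellar, so on Thursday I'd electroform cold.

- Prepare two 5% films on plasma-cleaned ITO, one for 3 ± 1 °C and one for the bench, with a 0.2% control beside each.
- Chill the chamber and salt-free sucrose before they meet, since lumps formed during warm hydration may not recover. Keep condensation off the dry film and contacts.
- Swell for three hours with the same field at both temperatures. Expect to need a higher amplitude than for DOPC, so step it up in further cold runs, watching size as well as yield.
- Inspect the chamber while still cold, then harvest into osmotically matched glucose. Let the GUVs settle for 30 minutes at 20 °C on glass coated with avidin (1 mg/mL for 10 minutes, then rinsed) to limit adhesion. Once formed, they can be imaged at room temperature. Don't reject them for bright fluid domains or a lack of flicker.

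If the cold 5% sample still fails at higher amplitude, check the temperature at the chamber itself. The next suspect is DiI separating out as the film dries. Look for bright specks by fluorescence before hydration, and try a thinner, faster-dried film. Otherwise, try cold swelling on PVA. As a last resort, replace some DOPE with DOPC, which keeps the dye at 5% but no longer matches the fusogenic membrane.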